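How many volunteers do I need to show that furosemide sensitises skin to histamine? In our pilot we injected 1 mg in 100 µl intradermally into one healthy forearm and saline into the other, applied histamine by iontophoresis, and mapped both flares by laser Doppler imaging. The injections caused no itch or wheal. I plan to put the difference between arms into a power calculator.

That difference may not represent sensitisation, because injections can flare without itch or wheal. Expect about 3 cm² from saline and another 3–4 cm² from your dose, before any histamine.

Repeat the pilot with added sites receiving each injection alone, scanned at matching times. For each person, calculate (furosemide with histamine − saline with histamine) − (furosemide alone − saline alone). Base your sample size on that quantity's variability, remembering that overlapping flares need not add linearly. Results differ between labs, so check these sizes in your own scans.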